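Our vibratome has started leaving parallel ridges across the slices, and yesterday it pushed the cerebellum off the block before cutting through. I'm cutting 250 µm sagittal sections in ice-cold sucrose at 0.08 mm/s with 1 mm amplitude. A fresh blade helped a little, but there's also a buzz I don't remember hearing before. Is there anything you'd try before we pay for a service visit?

Ridges plus a new buzz suggest something loose is making the blade vibrate vertically.

1. Clean dried sucrose from the blade clamp, then tighten the holder, tray and specimen plate.
2. Run it briefly without the blade, then without the holder if the manual allows. If the buzz disappears, suspect the part you removed.
3. Fit a new blade, check the clearance angle, and run the vertical deflection calibration (Vibrocheck on a Leica) if available.
4. Glue blotted tissue to a dry plate with a thin film of fresh cyanoacrylate, backed with 4% agar.

Your settings are reasonable, so keep them and test on agar. If it still buzzes, won't calibrate or has play in the head, book the service, since the drive or bearings are probably worn.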